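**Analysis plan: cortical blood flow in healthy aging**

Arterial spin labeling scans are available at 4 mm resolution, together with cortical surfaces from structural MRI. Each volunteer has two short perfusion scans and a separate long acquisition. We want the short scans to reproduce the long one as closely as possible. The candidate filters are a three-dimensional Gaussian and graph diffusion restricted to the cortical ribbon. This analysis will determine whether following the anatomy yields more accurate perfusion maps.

A quick ranking at equal full width at half maximum (FWHM) could credit anatomy for what is only weaker smoothing. At this resolution, the ribbon is about one voxel thick. In an ideal sheet, an 8 mm kernel averages roughly a third as many voxels as in a volume, so any score that penalizes blur may favor diffusion. The decisive controls are therefore unsmoothed data and a Gaussian with equal noise reduction.

1. We will build references from the long acquisition alone. Including the tested scans would share their noise and could favor light smoothing.
2. We will process the short scans without smoothing and with each filter at 3, 6, 9 and 12 mm.
3. We will send many realizations of unit-variance white noise through each volunteer's actual grid and graph, including all resampling. Each gray matter voxel's effective number of averaged voxels is N = 1/output variance across realizations, equivalent to 1/Σw² for weights summing to one.
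4. For each diffusion setting, we will add a narrower Gaussian with the same median N. Because perfusion noise is spatially correlated, this match is approximate, and we will check residual variance in the real label-control differences.
5. We will plot correlation, absolute error and Dice for thresholded perfusion maps against N. An advantage at matched N will support an anatomical benefit. If both filters follow one curve, the amount of averaging suffices to explain their difference. If neither surpasses unsmoothed data, we will say that the better filter degraded agreement less.
6. We will separately report reliability between short scans and the share of suprathreshold voxels in gray matter, since maps can become more repeatable without becoming more accurate.

Anatomical restriction may truly help, probably most with finer voxels. How much of its advantage reflects lighter averaging is unknown, and step 5 will address that for these scans.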